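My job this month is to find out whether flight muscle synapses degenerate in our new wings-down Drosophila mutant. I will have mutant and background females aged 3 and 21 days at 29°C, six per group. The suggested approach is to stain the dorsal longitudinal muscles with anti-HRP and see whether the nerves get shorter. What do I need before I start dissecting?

I need synaptic markers too. In females of several flight-impaired lines, these nerves keep or gain length with age while the fraction of marker-positive boutons (terminal swellings) drops. Ours could do that or could shorten, so I will pilot both readouts and test flight. I will co-stain for Synapsin, pick boutons blind from the anti-HRP membrane signal alone, and calculate 100 × positive boutons / all boutons per fly. If that falls more than in the background while length holds or rises, I will make markers my main readout and add postsynaptic dPak.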